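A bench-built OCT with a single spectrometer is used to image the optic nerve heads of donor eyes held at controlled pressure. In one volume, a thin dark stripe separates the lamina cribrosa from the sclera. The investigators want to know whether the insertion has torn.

Checking adjacent slices comes naturally, but consider how brightness arises. Only light matching the reference polarization interferes, giving I ∝ R cos²θ for reflectance R and, in the linear case, mismatch angle θ. Birefringent sclera can push θ toward 90° across many slices, darkening intact tissue.

An orthogonal channel with equal reference power supplies R sin²θ, so |E1|² + |E2|² ∝ R.

Therefore, rescan with both channels, locate the stripe in the polarization-dependent |E1 + E2|², and see whether summing intensities fills it. Unshadowed persistence supports tearing. Without this test, report a suspected tear, with birefringence artifact not excluded.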